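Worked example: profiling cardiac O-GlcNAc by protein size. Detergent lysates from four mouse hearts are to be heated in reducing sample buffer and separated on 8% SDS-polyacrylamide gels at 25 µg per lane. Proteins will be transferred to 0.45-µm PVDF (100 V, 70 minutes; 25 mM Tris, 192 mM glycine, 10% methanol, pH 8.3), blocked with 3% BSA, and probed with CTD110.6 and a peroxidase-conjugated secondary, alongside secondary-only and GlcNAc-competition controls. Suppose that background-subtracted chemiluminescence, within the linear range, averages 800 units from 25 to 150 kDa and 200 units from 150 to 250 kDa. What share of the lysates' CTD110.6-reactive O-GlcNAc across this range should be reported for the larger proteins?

Taking the values as the integrated signal in each region, the obvious answer is 200/(800 + 200), or 20%. That describes the membrane, however. It describes the lysates only if large and small proteins reach the membrane and stay there with equal efficiency.

Is that likely here? The 8% gel and reduced methanol both help large proteins escape, but 70 minutes without SDS in the buffer is a modest transfer for proteins of 150–250 kDa. Some will probably remain in the gel after most mid-sized proteins have left. This loss would not cancel, because the comparison is between sizes within a lane. The secondary-only and competition controls establish specificity, and the linear range protects against saturation, but none reveals protein that never arrived.

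The effect could be considerable. For illustration, if the larger proteins were recovered 75% as efficiently as the smaller ones, their true share would be 267/1,067, or 25%. At half the efficiency, it would be 400/1,200, or 33%. To estimate the actual recovery, stain the gel after transfer alongside an untransferred duplicate, and use a backing membrane to detect small proteins passing through. If much remains at the top, transfer for longer in the cold with about 0.02–0.05% SDS.

Report 20% only as the share of detected blot signal. The share in the lysates is probably higher, and it cannot be stated until recovery by size has been checked.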